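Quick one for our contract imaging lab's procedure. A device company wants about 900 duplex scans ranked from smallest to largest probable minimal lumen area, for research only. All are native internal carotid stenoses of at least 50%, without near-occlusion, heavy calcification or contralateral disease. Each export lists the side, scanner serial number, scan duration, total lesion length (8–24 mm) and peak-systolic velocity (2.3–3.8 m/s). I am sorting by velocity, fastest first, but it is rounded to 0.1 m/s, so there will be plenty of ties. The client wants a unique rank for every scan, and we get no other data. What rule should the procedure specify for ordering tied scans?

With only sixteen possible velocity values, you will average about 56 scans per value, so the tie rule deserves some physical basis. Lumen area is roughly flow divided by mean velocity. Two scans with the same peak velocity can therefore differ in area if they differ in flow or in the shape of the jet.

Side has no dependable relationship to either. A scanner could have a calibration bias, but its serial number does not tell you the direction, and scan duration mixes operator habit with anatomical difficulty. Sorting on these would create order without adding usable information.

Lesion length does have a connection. Your lesions run from 8 to 24 mm, a threefold spread that could alter both flow and jet shape. Would the long ones read slower or faster through the same opening? Added friction suggests slower, provided flow actually falls. A more developed profile, with a higher central peak, suggests faster. Nothing in the export says which dominates, and guessing wrongly would be worse than ordering at random.

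The answer has to be taken from what little has been measured experimentally in these stenoses, since reasoning leaves it open. In this length range, and with exclusions like yours, longer lesions tend to produce faster readings for a given area. The mechanism is unsettled, and agreement among centres is mixed. Where the tendency holds, a long lesion reaches any particular velocity with a wider lumen than a short one does.

Specify velocity descending, then shorter lesions ahead of longer ones, with leftover ties settled by a recorded random seed. Flag that the direction may not transfer to these scans, and ask the client to confirm it on a modest set with angiographic or intravascular area measurements.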